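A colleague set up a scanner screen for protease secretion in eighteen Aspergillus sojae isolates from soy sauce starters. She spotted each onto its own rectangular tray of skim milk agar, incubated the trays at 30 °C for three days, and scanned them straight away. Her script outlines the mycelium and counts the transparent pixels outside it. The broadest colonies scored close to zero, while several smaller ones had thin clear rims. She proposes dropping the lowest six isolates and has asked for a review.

Before dropping anything, give the trays seven days at 4 °C between growth and scanning. At 30 °C, a fast mold can cover cleared agar as quickly as it appears. The script counts only exposed clearing, so a good secretor that spreads rapidly can score zero. An earlier scan may be no better, because little enzyme has accumulated. Refrigeration essentially stops the mycelium, while protease already in the agar keeps diffusing and slowly digesting, which lets the halo emerge.

I would rerun the screen as follows.

1. Pour replicate trays to equal depth with the same nitrogen source. Omit nitrate, which can suppress a weak producer's halo.
2. Spot about 1,000 conidia per tray and grow for three days at 30 °C.
3. Mark the colony edges and take a reference scan.
4. Hold every tray at 4 °C for seven days, protected from drying.
5. Scan on day 10. If you substitute casein agar, first flood it with 0.4 M trichloroacetic acid, which precipitates undigested protein and ends the assay.
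6. Have the script report colony diameter C, outer clearing diameter H, and halo width, (H − C)/2.

This schedule has limited support and may not be optimal, so pilot it on these isolates. Scans during the hold should show colonies staying at their marks, a known producer clearing beyond its edge, and uninoculated agar remaining opaque. An isolate that keeps spreading at 4 °C needs a different assay. Shorten the growth phase if free agar runs short, then use one schedule throughout.

Even precise pixel counts give only a rough screen, and a missing halo does not prove that protease is absent. The hold may favor enzymes that diffuse well or work in the cold, and rankings may change in koji. Confirm important differences with culture supernatants at the process pH and temperature.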